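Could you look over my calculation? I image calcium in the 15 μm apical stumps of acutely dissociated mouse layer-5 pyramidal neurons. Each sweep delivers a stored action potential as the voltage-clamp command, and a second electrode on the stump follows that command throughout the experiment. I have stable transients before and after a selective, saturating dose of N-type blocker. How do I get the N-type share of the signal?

Use 1 − drug/control. That calculation misleads when a blocker reshapes a freely generated spike, as when N-type block removes BK potassium channel activation, prolonging the spike and admitting extra calcium elsewhere. Reports of that effect are mixed, so check the local spike if you ever move to unclamped cells. Your clamp imposes the same waveform in both conditions, and your second electrode confirms it where you image. Average each condition's sweeps, calculate the fraction for each cell, and report the mean and its uncertainty as the approximate N-type share.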